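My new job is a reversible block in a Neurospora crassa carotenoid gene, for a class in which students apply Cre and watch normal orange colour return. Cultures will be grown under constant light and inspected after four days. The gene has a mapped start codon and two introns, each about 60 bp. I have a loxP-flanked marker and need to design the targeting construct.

Whatever site I pick must go on working with a leftover in it. Small elements that need precise processing may tolerate that badly, even with their signals untouched. Either intron would grow by more than half, and loxP's repeats might interfere with splicing. Students could then read a pale success as a failure.

In Fusarium, a short intron's scar can considerably weaken a gene, while a scar just ahead of the coding sequence can be close to neutral. Reports conflict, and I can't assume that Neurospora agrees.

I'll start with arms meeting about 7 bp before the start codon, with nothing deleted and no new ATG. First I'll confirm that the cassette removes colour. Then I'll grow several PCR-confirmed excisants beside wild type and the blocked parent, and check that day four really shows full recovery.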